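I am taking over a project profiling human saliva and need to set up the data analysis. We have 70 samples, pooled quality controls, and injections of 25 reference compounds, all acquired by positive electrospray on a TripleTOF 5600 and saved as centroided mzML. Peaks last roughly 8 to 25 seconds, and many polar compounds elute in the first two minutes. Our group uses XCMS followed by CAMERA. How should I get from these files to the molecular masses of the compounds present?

The choice that matters most is centWave's prefilter. By default, it drops any trace without three scans reaching an intensity of 100. On your kind of data, that can eliminate most adducts and fragments while leaving nearly every [M+H]+. Finding your reference compounds in the table therefore proves little, since CAMERA only derives a mass when at least two related ions share a group.

1. Build a checklist from the raw spectra. Choose strong and weak reference compounds across the gradient, especially the vulnerable early eluters, and record their co-eluting adducts and fragments.

2. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(8, 25), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. This will take longer and may more than double the feature count.

3. Try several prefilter and `snthresh` values, and adopt the strictest that preserve the checklist. A lower `snthresh` cannot restore traces already discarded. Expect little from fine-tuning mass tolerance or peak width, and avoid optimizers that ignore the prefilter.

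4. Group by retention time using `groupFWHM`, then annotate both with and without `groupCorr`. Real adducts can differ in apex or shape, so reduce the correlation cutoff if known partners are pulled apart.

5. Count the references with correct neutral masses. For every miss, establish whether the companion went undetected, landed in another group, or was absent from the adduct rules.

6. Carry unannotated features forward as possible [M+H]+ ions. Both findMAIN and mzAdan accept single ions, although you will have more candidates to verify.

7. Overlay extracted ion chromatograms to expose neighbors posing as fragments, such as creatinine, which matches dehydrated creatine. Examine unusual mass errors too, since [M+Ca-H]+ is only about 9 mDa below [M+K]+.

This advice rests on limited TripleTOF evidence and does not establish false discovery rates or quantitative precision. Check the benefit by running your reference injections with the prefilter on and off.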